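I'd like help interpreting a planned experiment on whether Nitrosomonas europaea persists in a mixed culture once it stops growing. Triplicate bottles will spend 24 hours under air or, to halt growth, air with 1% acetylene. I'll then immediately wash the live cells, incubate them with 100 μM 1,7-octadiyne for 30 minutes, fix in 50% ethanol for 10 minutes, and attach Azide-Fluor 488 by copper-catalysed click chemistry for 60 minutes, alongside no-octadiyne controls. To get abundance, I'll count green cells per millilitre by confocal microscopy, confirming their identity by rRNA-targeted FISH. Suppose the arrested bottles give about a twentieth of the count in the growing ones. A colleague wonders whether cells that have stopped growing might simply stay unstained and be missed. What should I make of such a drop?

Your colleague's concern turns on what makes a cell green. Ammonia monooxygenase must oxidise octadiyne to a reactive product that binds the enzyme, leaving the second alkyne available for the click reaction. Staining therefore requires working enzyme. Growth itself is unnecessary, and a non-dividing cell with active enzyme can still label.

The difficulty is that acetylene stops growth by irreversibly inactivating that same enzyme. A day at 1% should eliminate nearly all activity, and washing removes only the free acetylene. Recovery requires new protein synthesis over hours, so an immediate 30-minute incubation will leave most cells dim or dark. That could easily explain a twentyfold drop. Your no-octadiyne controls won't reveal it, and using FISH only to confirm green cells overlooks the missing ones.

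Could the populations really differ that much? The air bottles might manage roughly one to three doublings, giving a two- to eightfold difference without any loss of arrested cells. Extensive lysis within a day is unlikely, since Nitrosomonas tolerates energy starvation well.

I would read the drop mainly as acetylene blocking the label, with some contribution from growth in the controls, and expect most arrested cells still to be present. To measure persistence, count all Nitrosomonas FISH-positive cells per millilitre, green or not, at time zero and 24 hours. They should retain enough ribosomes for detection. To establish that they remain viable, wash them into fresh ammonium medium and follow the return of nitrite production and labelling over a day or so.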